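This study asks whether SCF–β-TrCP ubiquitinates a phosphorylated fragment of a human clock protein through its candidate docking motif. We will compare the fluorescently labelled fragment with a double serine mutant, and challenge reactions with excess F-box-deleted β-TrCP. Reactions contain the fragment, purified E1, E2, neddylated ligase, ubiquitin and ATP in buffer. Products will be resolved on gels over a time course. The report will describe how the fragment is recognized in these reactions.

A motif mutation and a truncated receptor both make the same site unavailable, so each excludes every protein that would bind there. In cells or lysates, their agreement therefore cannot identify the partner responsible. That calls for removing the endogenous receptor, ideally by double knockout with add-back.

Our reactions contain only purified components, and β-TrCP is the sole substrate receptor supplied. There is no unknown partner to displace, so we will interpret the mutant and competition results in the ordinary way.

1. We will confirm that the two fragments are equally concentrated and soluble, and that the wild-type motif is phosphorylated.
2. Each run will include reactions without ligase and without ATP to define background. A known β-TrCP substrate will confirm that the enzymes work.
3. For each lane, we will subtract gel background and calculate the modified fraction as ubiquitinated signal divided by the sum of ubiquitinated and unmodified signal.
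4. We will estimate initial rates from the early, linear part of each time course, using independently assembled reactions as replicates.
5. We will divide the mutant rate by the wild-type rate and report a confidence interval. Rates at each competitor concentration will be expressed relative to the rate without competitor.

If modification requires added ligase, falls with the mutation and declines as competitor rises, we will conclude that SCF–β-TrCP ubiquitinates the fragment through this motif in vitro. If the mutant is modified normally, we will report that these serines are dispensable under our conditions. Neither conclusion requires a depletion experiment.

The claim will cover this defined system. Evidence on how well such perturbations predict ligase dependence in cells is narrow and differs between laboratories, so anyone extending the claim to clock function should check it in their own cells.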